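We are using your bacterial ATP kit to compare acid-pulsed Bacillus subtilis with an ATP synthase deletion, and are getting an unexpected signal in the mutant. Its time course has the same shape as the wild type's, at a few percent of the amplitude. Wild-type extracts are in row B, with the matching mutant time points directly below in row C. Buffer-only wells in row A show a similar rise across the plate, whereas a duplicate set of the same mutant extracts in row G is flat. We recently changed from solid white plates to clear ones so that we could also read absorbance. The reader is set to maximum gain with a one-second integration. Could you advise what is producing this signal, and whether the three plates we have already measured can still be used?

The signal is almost certainly light from row B passing through the clear plastic, since it appears in neighbouring buffer wells and disappears when the mutant extracts sit further away.

For your next run:

- Use solid white plates, and read absorbance separately.
- Leave an empty row or two between mutant samples and wild type or standards.
- Lower the gain if the brightest wells saturate, although this won't remove crosstalk.

On the existing plates, wild-type values are usable if they fall within the linear range of standards read in clear plates. Row G is also usable, but row C is not reliable. Subtracting row A gives only a rough correction, so reassay any remaining frozen extracts with fresh reagent, repeating the experiment only where you have neither extract nor a distant duplicate.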